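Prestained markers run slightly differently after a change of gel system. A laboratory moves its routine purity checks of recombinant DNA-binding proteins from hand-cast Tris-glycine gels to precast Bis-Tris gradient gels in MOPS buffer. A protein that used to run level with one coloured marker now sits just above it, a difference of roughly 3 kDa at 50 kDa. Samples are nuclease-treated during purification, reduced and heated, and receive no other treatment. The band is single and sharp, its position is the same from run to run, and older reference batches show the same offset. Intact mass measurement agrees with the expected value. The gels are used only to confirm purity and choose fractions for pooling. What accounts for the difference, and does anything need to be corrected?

The difference comes from the gel system, and nothing is wrong with your protein. The dyes on prestained markers alter their mobility by an amount that depends on buffer and pH, so the same marker has different apparent masses in Tris-glycine and Bis-Tris/MOPS. An offset of 3 kDa at 50 kDa is ordinary, and the matching reference batches and correct intact mass confirm that the protein is unchanged.

Only a little housekeeping is worthwhile:

1. Label gels using the manufacturer's marker values for Bis-Tris/MOPS.
2. Record the new band position in the protocol, ideally with an image of a reference batch.

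If you ever want a closer size estimate from a gel, use an unstained ladder. Otherwise, carry on checking purity and pooling fractions as before.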